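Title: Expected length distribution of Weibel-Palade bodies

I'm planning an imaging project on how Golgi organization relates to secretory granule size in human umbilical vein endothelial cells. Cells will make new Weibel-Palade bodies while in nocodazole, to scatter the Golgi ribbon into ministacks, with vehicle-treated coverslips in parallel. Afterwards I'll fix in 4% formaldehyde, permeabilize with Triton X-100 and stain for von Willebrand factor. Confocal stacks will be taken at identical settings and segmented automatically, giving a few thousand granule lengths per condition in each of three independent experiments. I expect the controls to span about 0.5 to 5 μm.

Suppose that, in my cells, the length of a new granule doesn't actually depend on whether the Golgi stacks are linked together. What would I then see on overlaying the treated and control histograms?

Automated granule sizing works best on bright, separate objects that are larger than the optical blur, so it is worth checking how well Weibel-Palade bodies fit. They stain strongly, and although their width is near the confocal limit, most of your length range is well above it. Long rods also need to lie near the image plane or be measured in three dimensions. Spread endothelial cells are thin enough to keep most of them fairly flat, even without microtubules.

The main measurement risk is that nocodazole changes what gets segmented. Scattered ministacks containing von Willebrand factor could be counted as short granules, while touching rods could be merged into long ones. To shift the bulk of the distribution, these would need to make up a substantial share of the objects. Mature granules are generally much brighter than the biosynthetic pool, so I would expect mostly small differences in the end bins, which you can check against the masks.

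Nocodazole also affects transport and secretion, and a large fall in von Willebrand factor supply could shorten granules independently of ribbon linkage. However, ministacks form beside ER exit sites and continue to process cargo. Changes in granule number and position are therefore more likely than a large change in length by this route.

Finally, the stain includes granules made before treatment. These could dilute a real shortening, but under your supposition old and new granules are made at the same lengths, so mixing them creates no shift.

You should see essentially overlapping histograms once each is normalised to its granule count. Both should be right-skewed and span about 0.5 to 5 μm, with similar medians and a similar proportion of long rods. The treated cells would have a visibly scattered Golgi while retaining the long tail of the distribution.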